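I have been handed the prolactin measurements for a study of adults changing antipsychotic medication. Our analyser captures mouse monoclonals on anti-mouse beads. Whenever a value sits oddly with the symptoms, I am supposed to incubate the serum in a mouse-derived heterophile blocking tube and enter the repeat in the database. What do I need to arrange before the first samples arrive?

I need access to a differently built prolactin assay, because I cannot assume the repeat is the better number. Scantibodies tubes falsely raise Beckman DxI 800 LH in a sizeable minority of children's sera with suspect readings, occasionally tenfold to fortyfold, yet those treated sera hardly move on Roche's Cobas e601. My own hunch is that the blocker's mouse antibodies engage the anti-mouse particles, so I wonder about our beads, even with adults and another hormone.

Odd samples will go to the other assay first. If I block, I will run treated and untreated portions on both instruments and inspect each participant separately, allowing for the normal method difference. A fall into agreement would fit successful blocking. A climb far above the other instrument stays out of the database.

Beforehand, I will give about fourteen low-prolactin leftovers, ordinary ones included, an hour in blocking and plain tubes. Any reproducible doubling confined to the blocker ends our use of blocked values as corrections. Even if none appears, I am rewriting the protocol to require independent confirmation of every rise.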